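A treatment can distort a measurement by changing one of the steps that produce it. Two examples show how.

Researchers remove the cofactors CBP and p300 to ask whether a protein needs them to bind chromosomes. If the protein comes from an inducible gene, removal can also increase its supply. The surplus may disguise a loss of binding.

Others follow a bacterial gene's response to oxidants by making it drive a reporter enzyme. The response can read too low, probably because the oxidants harm the enzyme or hinder its synthesis. In each case a real change risks being cancelled on its way to the detector.

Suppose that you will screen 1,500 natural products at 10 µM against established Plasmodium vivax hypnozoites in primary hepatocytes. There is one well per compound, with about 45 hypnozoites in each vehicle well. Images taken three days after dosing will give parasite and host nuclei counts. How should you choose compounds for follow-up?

Look for a step between effect and signal that the treatment could alter, because its failure can resemble no effect at all.

| Treatment | Wanted | Vulnerable step |
|---|---|---|
| Cofactor removal | Binding | Protein supply |
| Oxidant | Gene induction | Making active enzyme |
| Test compound | Parasite damage | Parasite clearance |

Clearance appears to require healthy hepatocytes, although the mechanism is unproven. At toxic doses counts often rebound, so choosing only emptied wells could discard selective compounds that were merely overdosed.

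Sort the wells by both counts:

- Advance nontoxic compounds exceeding about 75% inhibition.
- Retest those with roughly 20% nuclei loss or more, even when parasite counts haven't fallen. Try tenfold and hundredfold dilutions first, expecting most to prove nonselective.
- Confirm candidates with about twelve threefold dilutions from 50 µM, in duplicate. Count nuclei again, and require reproducible inhibition at doses that cause no loss.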